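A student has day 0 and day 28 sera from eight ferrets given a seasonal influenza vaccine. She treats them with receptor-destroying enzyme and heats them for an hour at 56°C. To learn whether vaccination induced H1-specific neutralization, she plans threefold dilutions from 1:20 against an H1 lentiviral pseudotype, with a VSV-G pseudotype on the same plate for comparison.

**1. Can she count on a flat VSV-G curve?**

No. Ferret sera can neutralize VSV-G nonspecifically even after her treatments, making good samples look faulty.

**2. Which control should she try first?**

She should try RdPro, a modified RD114 envelope. With mouse sera, either would be reasonable.

**3. How should she confirm her choice?**

Because evidence is sparse, she should test both envelopes with several day 0 and day 28 sera across the series, including 1:20. An acceptable control shows no dose trend and stays within the scatter of its own no-serum wells.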